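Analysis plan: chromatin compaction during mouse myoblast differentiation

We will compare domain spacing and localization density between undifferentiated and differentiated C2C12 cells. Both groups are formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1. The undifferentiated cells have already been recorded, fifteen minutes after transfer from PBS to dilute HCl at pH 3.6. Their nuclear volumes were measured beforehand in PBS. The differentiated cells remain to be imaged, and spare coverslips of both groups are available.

The one-step transfer into HCl means the existing recordings probably show contracted nuclei. Roughly 40% of the volume can disappear within ten minutes despite fixation and low salt, mimicking biological compaction. Treating both groups alike would not guarantee equal contraction.

The primary analysis will therefore use new recordings of both groups. Coverslips will be sealed in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then left three to five hours while a parallel mount approaches pH 3.7. Acquisition will begin at about 20% residual fluorescence, once isolated flashes appear.

Paired confocal stacks will test volume preservation in each group. In dividing cultures, we will also compare the number and spacing of EdU foci, recognizing that missed foci lengthen apparent distances.

Existing data will be reported separately, with density during recording estimated as N/(0.6 × V), where N is the count and V the PBS volume. This is about 1.7 times the uncorrected value. The factor is provisional, derives from limited human-cell evidence, and will not be used for new recordings or to reconstruct fine structure.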